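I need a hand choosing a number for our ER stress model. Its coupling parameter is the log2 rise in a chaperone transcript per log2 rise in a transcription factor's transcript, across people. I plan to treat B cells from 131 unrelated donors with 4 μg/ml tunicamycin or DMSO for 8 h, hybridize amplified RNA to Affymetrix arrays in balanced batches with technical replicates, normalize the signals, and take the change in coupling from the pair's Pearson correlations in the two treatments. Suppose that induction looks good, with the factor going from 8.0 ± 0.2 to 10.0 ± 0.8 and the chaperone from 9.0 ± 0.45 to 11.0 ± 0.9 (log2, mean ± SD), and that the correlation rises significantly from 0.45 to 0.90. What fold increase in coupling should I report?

The factor's SD quadruples under stress, and a wider spread can raise a correlation without changing the underlying relationship. Your parameter is a regression slope, which equals r × SD(chaperone)/SD(factor). In DMSO, that is 0.45 × 0.45/0.2 = 1.01. In tunicamycin, it is 0.90 × 0.9/0.8 = 1.01. The scatter around the line also stays near 0.4 log2 units, so the factor's wider range accounts for the doubled correlation.

Report a 1.0-fold change, meaning no increase in coupling, and use a slope of about 1.0 in both conditions. For a confidence interval on the slope difference, fit a factor-by-treatment interaction, accounting for the pairing by donor.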